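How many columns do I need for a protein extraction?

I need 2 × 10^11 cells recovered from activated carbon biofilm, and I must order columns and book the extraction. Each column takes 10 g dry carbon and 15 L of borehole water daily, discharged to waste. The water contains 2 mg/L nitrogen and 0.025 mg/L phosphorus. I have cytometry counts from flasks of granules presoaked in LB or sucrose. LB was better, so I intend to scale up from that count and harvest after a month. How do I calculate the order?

Counts like yours arise when cells grow until something in the flask runs out. With sucrose in nutrient-poor water, that is usually nitrogen or phosphorus, both of which LB supplies. Your columns will receive new minerals all day, so scaling up from flasks risks both the wrong substrate and the wrong yield.

First, total the supply as concentration × flow × time ÷ dry mass. In eight days, each gram sees 12 L, bringing 24 mg nitrogen and 0.30 mg phosphorus. Consuming 10 mg of substrate carbon takes about 1.2 mg and 0.26 mg, assuming a molar C:N:P ratio of 100:10:1, and real demand is probably lower. You have enough to use sucrose, which clings to the carbon and can support several times the biofilm that LB does. Had you been far short, the remedy would have been more flow.

Next, get a yield from a real column. Agitate 10 g of carbon in 500 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Multiply the drop in dissolved organic carbon by the volume and divide by dry mass, looking for about 10 mg per gram. Give it a brief rinse, pack it and run it at your intended flow. Put unloaded and LB columns beside it, because the ranking is established for only one groundwater.

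Sample around day eight, sonicate every sample the same way and count by flow cytometry. One sonication may recover only about 40%, so use your actual extraction procedure and plan on recovered cells.

Then calculate the number of columns as 2 × 10^11 ÷ (recovered cells per dry gram × 10 g), rounding up and adding spares.

Finally, book the extraction for about day eight. A month would miss the peak, and the benefit is essentially gone by two months. Your proteins will represent a young community with low diversity, so they will not stand in for a mature filter.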